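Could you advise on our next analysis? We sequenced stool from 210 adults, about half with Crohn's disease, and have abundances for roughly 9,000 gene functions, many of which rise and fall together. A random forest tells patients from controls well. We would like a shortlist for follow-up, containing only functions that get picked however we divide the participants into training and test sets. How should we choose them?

The usual choice is SHAP ranking, but it can leave a unanimous list empty at similar accuracy, because one missed cutoff eliminates a function. Instead, average Gini importance over 20 forests within each of ten splits. Keep functions above the sorted curve's knee, refit on survivors for up to five rounds, and intersect the ten lists each round. If the best-AUC round leaves very few, inspect earlier ones, since easily separated classes let pruning discard informative functions unnoticed. Evidence across labs is mixed, so compare both metrics' selection frequencies on identical splits.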